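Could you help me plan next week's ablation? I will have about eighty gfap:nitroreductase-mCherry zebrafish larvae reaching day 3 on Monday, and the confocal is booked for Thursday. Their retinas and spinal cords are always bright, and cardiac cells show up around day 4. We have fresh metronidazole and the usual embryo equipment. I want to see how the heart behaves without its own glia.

Inject the metronidazole into the caudal vein, because putting it in the dish would also attack central glia. Compare a few doses, given once or daily from Monday to Wednesday, alongside matched vehicle. Do not be deterred by dilution arithmetic or the drug's access to nervous tissue: the heart meets the bolus first, and what travels onward may be too weak to kill. On Thursday, measure cardiac and retinal mCherry, and choose the gentlest regimen that depletes the heart. Sparing is only lightly documented, so check the retinal confidence interval and examine the cord yourself.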